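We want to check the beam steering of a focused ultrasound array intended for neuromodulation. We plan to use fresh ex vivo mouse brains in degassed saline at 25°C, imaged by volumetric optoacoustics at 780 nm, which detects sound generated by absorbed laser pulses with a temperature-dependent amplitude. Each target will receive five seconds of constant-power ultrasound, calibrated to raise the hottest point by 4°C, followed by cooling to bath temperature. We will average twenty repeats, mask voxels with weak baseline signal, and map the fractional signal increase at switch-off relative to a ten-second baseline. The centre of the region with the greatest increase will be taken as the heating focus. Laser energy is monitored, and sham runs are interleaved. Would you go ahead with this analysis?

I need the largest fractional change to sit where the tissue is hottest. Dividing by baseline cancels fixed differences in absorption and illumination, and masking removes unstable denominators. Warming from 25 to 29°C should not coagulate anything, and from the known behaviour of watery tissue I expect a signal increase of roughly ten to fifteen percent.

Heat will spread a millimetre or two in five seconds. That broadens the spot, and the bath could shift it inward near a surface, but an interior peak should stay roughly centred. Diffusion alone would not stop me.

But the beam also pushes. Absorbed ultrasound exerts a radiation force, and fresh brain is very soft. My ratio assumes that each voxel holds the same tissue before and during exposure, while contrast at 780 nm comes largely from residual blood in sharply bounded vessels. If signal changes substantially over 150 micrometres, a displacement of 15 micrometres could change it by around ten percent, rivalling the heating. That displacement is only a guess, though, and would it move the centre of a whole region? A shifted vessel gives a thin gain on one edge and a loss on the other, whereas heating raises the signal across a millimetre or more. The push also comes from the same absorption that deposits the heat, so it is strongest at the focus. I would expect some fine texture on the warm spot, with little change in its centre. Stray ultrasound dies away within milliseconds of switch-off, while the heat lasts for seconds.

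The assumption that matters most is therefore the first one, that the tissue's optics stay stable. A coagulated core might scatter more light and give a misleading amplitude, though the evidence on that response is mixed and it should be checked locally before working at damaging temperatures. The stated 4°C rise from a 25°C bath removes that concern here. The brain never even reaches body temperature, and cooling after every exposure prevents the twenty repeats from building up heat. Laser monitoring and interleaved shams already cover drift.

I'm fairly confident that the fractional increase will track warming. I'll go ahead as planned and take the centre of the region with the greatest increase at switch-off as the heating focus.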